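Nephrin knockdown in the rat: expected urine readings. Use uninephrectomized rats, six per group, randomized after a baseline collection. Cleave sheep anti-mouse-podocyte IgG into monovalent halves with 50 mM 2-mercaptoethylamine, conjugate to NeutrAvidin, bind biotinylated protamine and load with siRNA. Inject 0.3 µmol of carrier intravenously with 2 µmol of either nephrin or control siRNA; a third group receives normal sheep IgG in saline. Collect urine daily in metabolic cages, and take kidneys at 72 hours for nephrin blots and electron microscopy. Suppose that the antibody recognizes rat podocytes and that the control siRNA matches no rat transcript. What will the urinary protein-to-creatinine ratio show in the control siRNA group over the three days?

With no transcript to silence, any protein leak in this group would have to come from the carrier or its cargo. My first thought is complement, since sheep antibodies bound to rat podocytes can cause proteinuria, as in passive Heymann nephritis. That injury depends on clustered antibody with paired Fc regions recruiting C1q. Mercaptoethylamine splits the hinge, leaving halves that cross-link antigen poorly and should bind C1q weakly. Some intact IgG may survive, and NeutrAvidin conjugation could bring halves together, but these would have to form dense, complement-fixing deposits to cause a leak. That seems unlikely when only a fraction of the IgG is podocyte-specific and most of it is cleaved. The rat's own response to sheep protein takes roughly a week, so it falls outside this window.

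I also wonder about protamine, which can efface foot processes by neutralizing their negative charge. However, 2 µmol of siRNA carries roughly 80 µmol of negative charge, against roughly 6 to 25 µmol of positive charge if each carrier holds one to four protamines. The complex should therefore behave quite differently from free polycation. Uninephrectomy is shared by all groups and should add little over three days.

I expect the protein-to-creatinine ratio in the control siRNA group to stay near baseline on all three days, with ordinary daily scatter, and to resemble that of the normal sheep IgG group. A clear rise confined to the nephrin siRNA group could then reasonably be attributed to knockdown.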